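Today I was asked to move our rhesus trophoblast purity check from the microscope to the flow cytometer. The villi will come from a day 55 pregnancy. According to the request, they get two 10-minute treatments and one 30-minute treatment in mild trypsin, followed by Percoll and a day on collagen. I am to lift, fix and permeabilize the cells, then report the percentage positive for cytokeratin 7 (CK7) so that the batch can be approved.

Those treatments total only 50 minutes, about when the good trophoblasts start coming free. My CK7 gate would pass this early material even if half also carried vimentin. I will request five more half-hour digests, shaken in 0.2% trypsin at 37 °C, and pooled separately as our intended stock. They should give far more cells, with little stroma after Percoll and plating. Since that timing is only lightly established, I will plot CK7 against vimentin for both pools and require at least 90% CK7-positive, vimentin-negative cells.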